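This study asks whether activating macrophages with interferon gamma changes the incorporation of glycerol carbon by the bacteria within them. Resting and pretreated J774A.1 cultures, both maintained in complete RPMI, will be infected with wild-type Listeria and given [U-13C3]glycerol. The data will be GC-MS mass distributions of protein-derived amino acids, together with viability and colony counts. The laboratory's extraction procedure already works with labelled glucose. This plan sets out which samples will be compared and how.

A quick comparison in complete RPMI could find no label in either group and wrongly conclude that glycerol goes unused regardless of activation. In these infections, glucose at only 2.5 mM can suppress all detectable labelling from glycerol, and RPMI supplies 11 mM. Neither healthy cells nor earlier success with labelled glucose shows that glycerol reaches the bacteria.

**Labelling.** Cells will receive glucose throughout growth and pretreatment. At infection they will be washed and transferred to glucose-free RPMI containing 20 mM [U-13C3]glycerol and 2 mM glutamine. All subsequent media will lack glucose, and serum will be dialysed as an untested precaution. Harvest will follow at about six hours to limit injury to the host.

**Controls.** Each group will have a glucose-fed counterpart for comparing viability and colony counts. These will also receive tracer, because the glucose effect is known from just one mixture and may differ after activation. A mutant unable to catabolise glycerol will test direct use, which should show as a drop in labelling of more than tenfold.

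**Calculation.** Host and bacterial protein will be measured separately and corrected for natural abundance. Percentage 13C excess will be 100 × Σ(i × fᵢ)/n, where n is the number of carbons and fᵢ is the proportion of molecules with i of them labelled. We will report alanine, aspartate and glutamate, emphasising triply labelled aspartate because Listeria synthesises its aspartate but can import alanine.

**Decisions.** A run with both fractions unlabelled will be classed as a suspected delivery failure and repeated without glucose. It will never be entered as zero bacterial use. Groups will be compared only where delivery is evident, with host enrichment shown alongside, since activation might alter supply.

**Scope.** Conclusions will apply to brief glucose withdrawal, which may raise dependence on glycerol. Unlabelled glycerol made by the host will go undetected.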